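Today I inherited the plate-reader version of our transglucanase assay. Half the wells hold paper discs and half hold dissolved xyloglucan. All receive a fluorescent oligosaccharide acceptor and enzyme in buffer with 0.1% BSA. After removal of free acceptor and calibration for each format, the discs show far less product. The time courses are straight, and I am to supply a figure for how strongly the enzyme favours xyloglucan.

Calibration takes care of the optics, but I am still assuming that enzyme moves freely in both kinds of well. At 0.1% BSA, much of it may stick to the paper and reach few chains. That would depress only the disc signal, and could still give straight lines.

So I need a plate with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA on both donors, holding about 1 µl of mix per mg of paper. Each level gets its own enzyme-free blank and fluorescence standards. If only the discs improve, I have a surface effect. If everything improves, stabilisation is more likely.

Sticking is only the probable explanation, so I will test it. At each level I will leave enzyme on humid discs overnight without acceptor, elute for six hours, and assay on xyloglucan. Dividing by the activity of an identically handled, disc-free control gives recovery, which should climb with BSA if I am right.

I will quote the ratio at the lowest BSA level giving near-maximal disc activity, perhaps around 3%, and state that level.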